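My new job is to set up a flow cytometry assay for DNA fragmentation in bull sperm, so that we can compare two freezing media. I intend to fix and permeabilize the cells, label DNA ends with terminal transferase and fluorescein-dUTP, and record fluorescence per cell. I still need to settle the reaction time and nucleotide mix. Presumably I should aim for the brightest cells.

On reflection, brightness includes whatever background the reaction creates. Fixed, pre-extracted human cultures labelled with a bulky dye-dUTP are said to show fewer signals with briefer reactions or extra natural dNTPs, but those signals have not been shown to be breaks. With sperm and fluorescein, I have to find out for myself.

I will split one sample, damage half with DNase I, and leave half untreated. I can borrow an imaging recipe as my first condition: 50 µM dye-dUTP and 10 µM total dNTPs for 12 hours at 37 °C. The second will last one hour, and the third will use 100 µM dNTPs for 12 hours. Both durations need a tube without transferase.

With gates and detector settings fixed, I will subtract the untreated median fluorescence from the damaged median. That gap tells me how well each reaction responds to added ends.

I will compare the freezing media, against unfrozen sperm, using the widest-gap condition whose enzyme-free tube stays dim. If the one-hour reaction ties, I will take it.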